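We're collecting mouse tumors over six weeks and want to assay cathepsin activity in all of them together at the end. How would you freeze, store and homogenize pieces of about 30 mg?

Snap-freeze the pieces dry, store them at −80 °C and homogenize them all at the end, since cathepsin activity keeps well in intact frozen tissue over six weeks. Rinse each tumor in cold PBS, trim necrotic areas, blot, weigh and freeze in liquid nitrogen, keeping the time from excision short and consistent. Bank a second piece separately so repeats don't need a thawed sample.

For cysteine cathepsins, add 300 µL of cold 50 mM citrate, pH 5.5, with 0.5% CHAPS, 0.1% Triton X-100 and 4 mM fresh DTT to each frozen piece. Leave out protease inhibitor cocktails, which often contain E-64 or leupeptin. Bead-beat for two or three 20-second bursts, cooling on ice between them. A Dounce is fine for a few soft tumors, while fibrous ones are better pulverized frozen first.

Leave on ice for 15 minutes, spin at 15,000 g for 15 minutes at 4 °C, and measure supernatant protein with an assay that tolerates both detergent and DTT, which standard BCA does not. Equalize to 1 to 2 mg/mL and assay that day, including an E-64 control.

Try the whole procedure on a spare tumor this week. If the final run needs several batches, mix groups and collection dates across them and include an aliquot of pooled lysate in each.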